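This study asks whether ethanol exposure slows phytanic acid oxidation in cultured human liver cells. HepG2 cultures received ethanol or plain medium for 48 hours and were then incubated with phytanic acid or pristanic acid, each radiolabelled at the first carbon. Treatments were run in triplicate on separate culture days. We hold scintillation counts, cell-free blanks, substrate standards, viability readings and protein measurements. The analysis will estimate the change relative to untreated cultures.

Counts in this assay arise when cells convert labelled substrate into carbon dioxide and water-soluble products. For phytanic acid, that requires phytanoyl-CoA hydroxylase to enter peroxisomes through the PTS2 receptor, PEX7. Untreated cultures make a poor baseline when that receptor is missing, as in the SV40 large T-immortalized IHH line. Our cells are HepG2, which import PTS2 proteins and suit α-oxidation work. We will therefore use the untreated cultures as the reference and follow the standard analysis.

1. We will subtract the matching cell-free blank from each product fraction, then add the carbon dioxide and water-soluble counts for each flask.
2. We will convert net counts to picomoles by dividing by the counts per picomole of the substrate standard, allowing for counting efficiency and the fraction of sample counted.
3. We will divide picomoles by incubation time and cell protein, giving rates in pmol per hour per mg protein.
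4. We will average the triplicates within each condition and day. Culture day is the independent unit, because flasks seeded together share their history.
5. For each day, we will take the logarithm of the ethanol rate divided by the untreated rate. We will calculate the mean and its t-based 95% confidence interval, then back-transform them to fold changes.
6. We will repeat the calculation for pristanic acid, which reports β-oxidation. A fall confined to phytanic acid would point toward α-oxidation, whereas a fall in both would suggest a broader effect.
7. We will examine viability and protein yield beside the rates, since dying cells can lower both measurements. Flasks will be excluded only for recorded technical faults, such as a leaking seal.

The report will plot every day's paired rates and give the fold change in phytanic acid oxidation, with its interval, as the primary outcome.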